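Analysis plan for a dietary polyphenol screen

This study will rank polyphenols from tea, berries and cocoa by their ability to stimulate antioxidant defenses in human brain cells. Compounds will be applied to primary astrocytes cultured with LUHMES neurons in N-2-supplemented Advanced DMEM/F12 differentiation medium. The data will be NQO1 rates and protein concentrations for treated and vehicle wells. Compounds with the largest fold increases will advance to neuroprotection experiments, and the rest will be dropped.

Ranking will begin only after the cultures are shown to be inducible. The proposed medium elevates astrocytes' basal NQO1 through Nrf2, and established Keap1-directed activators give practically no induction in LUHMES co-cultures in it. Fold changes alone could therefore rank noise and eliminate useful polyphenols.

Astrocytes alone will first spend 24 hours in maintenance medium, the proposed medium or Neurobasal (with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin). They will then receive 10 nM CDDO-Me or 0.1% DMSO for 30 hours. We will report basal and induced dicoumarol-subtracted activity at 1 and 2 µg protein. A nonsignificant upward trend will not by itself count as lost induction.

If the proposed medium loses a response seen in maintenance medium, we will try Neurobasal/B-27 before changing supplements or replication. As its suitability for LUHMES co-culture remains open, a pilot must confirm differentiation and induction before replicate numbers are fixed.

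Every screening plate will carry CDDO-Me. Polyphenols will be ranked or dropped only from plates where that control clearly exceeds vehicle.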